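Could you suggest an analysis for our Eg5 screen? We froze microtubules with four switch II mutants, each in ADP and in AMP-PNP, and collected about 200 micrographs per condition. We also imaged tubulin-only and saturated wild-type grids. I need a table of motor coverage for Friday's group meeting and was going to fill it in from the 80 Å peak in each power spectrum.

Fill the table from real-space density, because these mutants may stay attached yet wobble, which also weakens that peak. Align and sum segments without choosing by decoration, average axially, and scale to the wall at matched defocus and protofilament number. Integrate the entire outer band, including blurred density, to obtain M. Report (M − M_bare)/(M_saturated − M_bare).

Mark dense coats with faint peaks as disordered, even in ADP. The score is provisional and can miss very mobile heads, so confirm those cases and borderline failures by co-sedimentation under the same conditions, with and without microtubules.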